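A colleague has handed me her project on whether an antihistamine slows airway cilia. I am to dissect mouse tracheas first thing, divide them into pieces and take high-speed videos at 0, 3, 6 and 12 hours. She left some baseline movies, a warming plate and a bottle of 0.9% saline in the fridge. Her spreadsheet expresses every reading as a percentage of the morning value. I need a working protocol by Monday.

The bath comes first, because in plain saline the cilia would stop by about six hours, drug or no drug. I can't even dissect in that cold bottle, since I would immediately lose over a third of the beating cells. Potassium buys about two hours of normal function, and glucose carries beating through to twelve. I needn't add calcium, magnesium or buffer unless the question turns out to depend on external calcium or controlled pH.

1. I'll dissolve 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter, giving 150, 4.15 and 10 mM. I won't reduce the glucose, as lower amounts are untested.

2. I'll dissect, hold and image in this, keeping the pieces at 37–37.5 °C without added CO₂. They won't go in the fridge between readings.

3. Every mouse will supply treated and untreated pieces for each time, and I'll compare those pairs. The spreadsheet has to change: untreated frequency rises by roughly a third in this bath, so a drug that really slows cilia could still read 100% of baseline. The cause is unknown, and richer medium doesn't remove the rise.

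4. For frequency, I'll record one second at about 300 frames per second.

5. I'll follow with ten seconds at 30 frames per second to count beating cells and track 1 µm beads, since a few survivors can beat normally while transporting nothing. Directionality is net displacement divided by path length. Fresh tissue should exceed 0.9, and about 0.2 means Brownian motion. Some late slowing of flow can occur even in complete medium.

6. Before using any drug, I'll run a twelve-hour pilot beside L-15 with 10% fetal bovine serum. The evidence for the recipe is slim and concerns frequency only, so I need my own look at drift, flow, viability and pH. I also won't assume it works for longer runs, cultured cells or human samples.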